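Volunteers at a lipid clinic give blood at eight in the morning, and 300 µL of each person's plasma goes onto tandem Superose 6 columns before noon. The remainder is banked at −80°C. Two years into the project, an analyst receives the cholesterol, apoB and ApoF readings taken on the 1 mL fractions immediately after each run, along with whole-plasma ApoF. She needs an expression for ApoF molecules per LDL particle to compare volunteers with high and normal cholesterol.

Divide the moles of ApoF in the LDL peak by the moles of apoB in that same peak. An extra term is needed only when plasma has spent many months frozen before separation, during which ApoF detaches from LDL and forms a peak near 96 kDa. These samples were separated on the morning of collection, and the banked portions contributed none of the readings.

The expression follows from what the column does.

1. Gel filtration sorts particles by size, so ApoF attached to LDL emerges with LDL cholesterol. The other ApoF pool in fresh plasma, a 470 kDa HDL-associated complex, emerges later. Use cholesterol to identify LDL, and draw the boundary at the valley between the two ApoF peaks.

2. Each tube holds an amount equal to its concentration times its volume. With ApoF concentration cᵢ and volume vᵢ, the amount on LDL is F = Σcᵢvᵢ, summed over the LDL tubes.

3. The same tubes contain an amount of apoB given by B = Σbᵢvᵢ, where bᵢ is the apoB concentration. Cover the full peak in both sums so that they describe the same particles.

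4. Each LDL particle carries one apoB molecule, so moles of apoB count moles of particles. With F and B in the same mass units, **ApoF per particle = (F ÷ molar mass of ApoF) ÷ (B ÷ molar mass of apoB).**

5. All of F came from 0.300 mL of plasma, so F ÷ 0.300 mL is the plasma concentration of LDL-bound ApoF.

6. Protein lost on the column is absent from these sums. Check that the two ApoF peaks together come within about 10% of the whole-plasma concentration times 0.300 mL.

Calculate one ratio for each volunteer and compare the two groups directly.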